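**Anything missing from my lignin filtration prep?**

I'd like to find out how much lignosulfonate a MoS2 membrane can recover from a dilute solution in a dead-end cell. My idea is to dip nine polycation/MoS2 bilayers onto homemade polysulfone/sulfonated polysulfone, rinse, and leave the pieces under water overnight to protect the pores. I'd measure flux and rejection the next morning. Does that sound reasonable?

Add a short oven step. On that support, a never-dried MoS2 multilayer can partly peel away in water, leaving you measuring exposed patches. Brief drying largely prevents this. For the polycation, use reduced graphene oxide functionalized with poly(diallyldimethylammonium chloride): expect to sacrifice about 20% of the permeability, against 40% with the polymer alone. To protect the pores, just avoid dehydrating the support completely. Give the finished pieces 10 minutes at 60 °C, then start your overnight soak and look for loose film before mounting them.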